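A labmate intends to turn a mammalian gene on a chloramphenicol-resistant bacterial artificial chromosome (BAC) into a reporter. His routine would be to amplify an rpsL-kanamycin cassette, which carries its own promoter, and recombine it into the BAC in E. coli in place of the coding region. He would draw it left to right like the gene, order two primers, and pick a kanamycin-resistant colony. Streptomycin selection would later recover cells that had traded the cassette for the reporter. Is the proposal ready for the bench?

It needs a second primer pair and a stricter test of the intermediate. A temporary cassette with its own promoter looks as though it could face either way. Yet at human transthyretin in BAC RP11-571I2, the rpsL-kanamycin design facing against the gene produces stable clones where the same-direction design fails. Whether other loci share this behaviour is unsettled, but if his does, repeating his only design could get him nowhere.

He should make both orientations, keeping the 50-base homology arms and swapping the primers' 24-base cassette-binding ends. The fresh products should go separately into the same batch of induced cells, under kanamycin and chloramphenicol selection. He should then test equal numbers of colonies by PCR at both junctions.

Resistance alone does not establish a usable clone. Positive BACs need retransforming into a streptomycin-resistant host and regrowing, followed by a pulsed-field restriction digest and confirmation that the cells are now streptomycin-sensitive.

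If just one design passes, he should remake the other with new primers before blaming direction. Either passing design can go forward to the reporter exchange.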